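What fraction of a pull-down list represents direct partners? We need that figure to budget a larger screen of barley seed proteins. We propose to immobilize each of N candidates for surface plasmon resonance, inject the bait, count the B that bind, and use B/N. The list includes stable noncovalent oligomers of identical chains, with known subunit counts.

Including H candidates that bind only as separated subunits gives (B + H)/N. Chip-bound commercial glutathione S-transferase binds truncated prostacyclin synthase only after a pH pulse halves its signal. If any barley proteins follow suit, B/N runs low.

Signal tracks mass, so n subunits tethered through one should leave 1/n after dissociation. Briefly pulse each negative oligomer, verify that fraction, and retest, using an unrelated dimer surface and an unrelated injected protein to expose stickiness. Count new binders toward H only when a folded, independently made monomer binds specifically, then budget from (B + H)/N.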